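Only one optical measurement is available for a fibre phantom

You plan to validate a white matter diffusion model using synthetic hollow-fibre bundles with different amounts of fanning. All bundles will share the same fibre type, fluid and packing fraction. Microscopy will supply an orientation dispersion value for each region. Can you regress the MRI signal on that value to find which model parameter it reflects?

Diagnosis: Nothing is missing from this design. A lone dispersion predictor misleads when other features vary along with it. In fixed, partly lesioned macaque white matter, myelin dispersion travels with myelin density and Nissl dispersion, and its unadjusted slopes resemble extra-axonal signal taking the place of intra-axonal signal. That setting calls for fitting the stain metrics together. Your bundles hold packing and materials constant while fanning changes, which leaves no shared variance to remove.

Action: Align the microscopy with the MRI. For every shell, calculate the signal averaged over directions and the anisotropy. Regress each on optical dispersion with an intercept, and compare the slopes with the changes predicted for each model parameter.

Expected behaviour: Greater fanning lowers anisotropy and leaves the directional average steady, because reorienting fibres only redistributes signal among directions. Overlay the slopes on the best candidate to confirm the fit.

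Resolution: Use the one-predictor regression as planned, and report the matching parameter without adding covariates.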